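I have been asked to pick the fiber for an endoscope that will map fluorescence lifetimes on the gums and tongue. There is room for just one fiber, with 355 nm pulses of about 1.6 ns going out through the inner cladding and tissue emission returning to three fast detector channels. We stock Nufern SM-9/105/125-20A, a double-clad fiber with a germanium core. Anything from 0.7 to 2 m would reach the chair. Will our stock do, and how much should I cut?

This fiber glows under ultraviolet excitation, and I cannot filter out the part that shares the tissue's wavelengths. Rejecting it for that reason would be premature, though. With this launch, its background reaches the detector before the tissue signal does.

Length therefore matters more than reach alone suggests. Each meter delays the tissue pulse by about 10 ns. The shortest option would give me only 7 ns, whereas 1.6 m gives 16 ns, enough for a gate. Other lengths might serve equally well.

I will put the gate's opening at the minimum between the peaks and keep all of the second pulse. Its mean arrival time, less the instrument response's mean with transit included, is the lifetime. Leaving the first peak in would make dim mucosa look brighter and shorter-lived than it is.

Our detectors need their own check, so I will view all three raw channels at operating power, first in saline and then on the dimmest realistic tissue. I want an unsaturated blank that has finished before the tissue pulse rises. I am building the prototype with 1.6 m from stock.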